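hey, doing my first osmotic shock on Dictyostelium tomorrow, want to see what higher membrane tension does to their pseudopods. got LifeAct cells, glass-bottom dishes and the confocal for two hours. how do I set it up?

I'd settle the cells in buffer containing sorbitol, then dilute it while imaging. Standard Dicty buffers are already so dilute that adding water alone gives only a small shock.

1. Before your booking, wash log-phase cells twice in KK2 or development buffer, since HL5 is autofluorescent. Starve them for about an hour, or for five to six hours with cAMP pulses if you want fast, polarised cells.
2. Prepare five or six dishes at roughly 50,000 cells per square centimetre. Let them attach for 15 minutes, then leave them in 1 mL of buffer with 100 mM sorbitol for 30 to 60 minutes.
3. Work at about 22 °C with the stage heater off. Use a 40x or 60x objective, one plane just above the glass, transmitted light alongside LifeAct, and a frame every 2 to 3 seconds. Keep the laser very low, because light makes Dicty round up.
4. Start with a control, recording three minutes, adding 2 mL of the same sorbitol buffer, and recording ten more. If the cells stall, reduce the light or pipette more gently.
5. On a fresh dish, add 2 mL of plain buffer instead, which drops the osmolarity by about 65 mOsm. Pipette down the wall with the lid already off and focus lock on, and note the frame.
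6. Alternate shocks and controls, allowing 20 minutes per dish including setup. If nothing changes, replace nearly all the liquid with water. Some cells buffer a moderate shock without a tension rise, and that may or may not hold for yours, so check this stronger dose before concluding that pseudopods ignore tension.

Expect fewer or stalled pseudopods and some rounding, followed by recovery as the contractile vacuole expels water, so the first couple of minutes matter most. Compare pseudopod frequency and speed in each cell before and after. Blebs appear suddenly and initially lack LifeAct, so count them separately.

Swelling also dilutes the cytoplasm, so tension is an inference here. If you have a spare dish and time, add sorbitol back after the shock to see whether the effect reverses.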